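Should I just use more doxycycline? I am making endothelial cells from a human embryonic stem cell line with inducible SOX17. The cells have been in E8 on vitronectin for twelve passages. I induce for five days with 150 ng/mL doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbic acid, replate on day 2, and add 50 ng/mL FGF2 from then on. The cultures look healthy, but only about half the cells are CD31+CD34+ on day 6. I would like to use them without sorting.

**Best answer:** Yes, raise the doxycycline.

When this conversion stalls at around half, I first check what the stem cells grew in before induction. Cells expanded in an albumin-containing medium such as mTeSR1 can convert less completely, and the remedy to try is several passages in albumin-free E8, although the evidence for that comes from a single line. Your cells have already spent twelve passages in E8, so that explanation does not apply and you can leave their maintenance alone.

Your dose is the obvious shortfall. The conversion calls for at least 500 ng/mL doxycycline for at least four to five days, and weaker induction converts fewer cells. Run 500 ng/mL beside your present 150 ng/mL, using the same starting culture. Keep the day 2 replating and your FGF2, which is already above the level where its benefit flattens.

Include a well without doxycycline and one without FGF2. Measure CD31/CD34 co-staining and VE-cadherin on days 5–8, then harvest future batches on the day that gives the best purity.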